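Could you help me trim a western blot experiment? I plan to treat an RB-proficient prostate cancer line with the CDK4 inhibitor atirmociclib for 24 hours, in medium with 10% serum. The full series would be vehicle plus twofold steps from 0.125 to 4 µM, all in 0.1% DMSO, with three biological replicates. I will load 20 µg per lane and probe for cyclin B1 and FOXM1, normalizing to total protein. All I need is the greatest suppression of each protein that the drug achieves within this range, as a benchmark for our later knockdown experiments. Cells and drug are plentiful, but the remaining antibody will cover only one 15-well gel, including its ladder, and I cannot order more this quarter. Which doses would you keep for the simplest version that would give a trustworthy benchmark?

We have 14 sample lanes, and the full series needs 7 × 3 = 21. The tempting cut is to keep only vehicle and 4 µM, but that gives us the greatest suppression only if the response never turns back upward.

For a direct readout of kinase inhibition, that would be a fairly comfortable assumption. Cyclin B1 and FOXM1, however, fall largely because cells collect in G1, and both are abundant in G2. If micromolar drug also slowed passage through S or G2, some cells could be stranded with high levels of both, and a middle dose would suppress them more. That is only a possibility, but selectivity for CDK4 over CDK6 doesn't exclude it, and a top dose alone could never reveal it.

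The other worries are smaller. RB proficiency gives us the machinery to respond, DMSO is matched, and total protein normalization avoids relying on a housekeeping protein that might change with arrest. Serum binding or a slow cell cycle could limit suppression at 24 hours, but those are part of the conditions we are benchmarking.

Could we keep every dose in duplicate? That fits, at 7 × 2 = 14 lanes, but picking the lowest of six noisy means would tend to exaggerate suppression. Fourfold spacing preserves triplicates and should catch a broad trough, though it could miss a narrow one. Dropping further doses saves little, since we are spending the antibody on one membrane anyway.

I would keep vehicle, 0.25, 1 and 4 µM in biological triplicate, which takes 4 × 3 = 12 lanes plus the ladder. For each protein, we would report the greatest mean suppression among those doses, or the plateau if neighboring doses agree. I am fairly confident of substantial suppression by 1 µM, but less sure that 4 µM will be best. As one precaution, we should fill the two spare lanes with half and quarter loads of vehicle lysate to check linearity.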